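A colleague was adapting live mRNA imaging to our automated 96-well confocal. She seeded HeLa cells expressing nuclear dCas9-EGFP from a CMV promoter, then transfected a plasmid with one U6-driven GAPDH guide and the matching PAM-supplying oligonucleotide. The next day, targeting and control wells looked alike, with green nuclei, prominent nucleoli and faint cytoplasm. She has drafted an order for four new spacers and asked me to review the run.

Hold the order. Bright nucleoli suggest unloaded dCas9: one cassette can supply too little guide for CMV-driven protein, even with an abundant target. New spacers would probably face the same shortage.

Put three to six copies of the current guide on one plasmid, each with its own U6 promoter, spacer, scaffold and terminator. If possible, also reduce dCas9 with a Tet-On promoter. Repeat the plate with the oligonucleotide, including one-copy wells and copy-matched non-targeting wells. If guide was limiting, nucleoli should fade and the cytoplasm should brighten as targeting copies increase.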